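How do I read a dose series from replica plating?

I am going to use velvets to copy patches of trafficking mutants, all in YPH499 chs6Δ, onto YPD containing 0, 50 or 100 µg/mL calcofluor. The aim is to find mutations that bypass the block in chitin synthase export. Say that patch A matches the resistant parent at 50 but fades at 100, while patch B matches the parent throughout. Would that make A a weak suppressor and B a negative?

The natural move is to keep A and throw out B, but those plates justify neither call. In this background, partial chitin restoration can look fully resistant on YPD with 50 µg/mL, so B has not been cleared, and the higher dose is no reliable tiebreaker. Limited evidence suggests that YPD with 100 µg/mL can inhibit a trafficking mutant with no extra chitin, possibly through unrelated defects. A could be such a mutant. Transferring cells by velvet removes neither problem.

Print both onto synthetic complete agar with and without 50 µg/mL calcofluor, alongside your YPD plates. Add 0.7 M KH2PO4, pH 7.0, to 10% of the final volume so that the dye stays dissolved. Include the parent and the weak suppressor chs6Δ apl6Δ. Expect thinner growth from a weak suppressor, and use spotted dilutions if heavy patches are hard to judge.

Then measure chitin by alkali extraction, chitinase digestion and an N-acetylglucosamine assay in A, and in B if the media disagree. Normalize to wild type, and accept either as a suppressor only if its chitin exceeds the parent's.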